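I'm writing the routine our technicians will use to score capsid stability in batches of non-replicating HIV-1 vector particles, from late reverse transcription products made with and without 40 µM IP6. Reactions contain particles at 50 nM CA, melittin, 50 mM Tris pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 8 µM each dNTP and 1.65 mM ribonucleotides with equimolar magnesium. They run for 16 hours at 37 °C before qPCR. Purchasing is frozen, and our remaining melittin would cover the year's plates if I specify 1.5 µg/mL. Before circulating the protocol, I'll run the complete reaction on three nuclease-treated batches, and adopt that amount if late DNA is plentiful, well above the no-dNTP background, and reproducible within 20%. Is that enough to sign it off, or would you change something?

The proposed check would show that the reaction makes DNA reproducibly, but the score depends on the difference between reactions with and without IP6. The question is whether the complete reaction could pass while that difference is lost.

Plasmid carryover and DNA already inside particles could imitate synthesis, but nuclease treatment and the no-dNTP background cover those. Ribonucleotides chelate magnesium, yet the equimolar addition offsets that, and abundant late product would show that enough remains. ATP can partly stabilise capsids, and a 16 hour endpoint can hide differences in rate, but neither is in itself a reason to redesign the reaction.

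Melittin deserves more attention, because its amount was chosen to fit the stock. At 1.5 µg/mL it is only about 0.5 µM, and some may be bound by albumin or membrane debris. If it simply failed to open the particles, DNA would be scarce and the check would catch that. Partial permeabilisation is the more awkward case. An envelope could admit enough dNTPs over 16 hours while still sheltering the core or slowing the loss of the IP6 packaged with it. Such particles could make plentiful, reproducible late DNA with little need for added IP6. The routine would then report stable capsids when it was partly measuring envelope integrity. This is a risk and not an established effect at this dose, but the planned check cannot reveal it, because every reaction contains IP6.

The check is therefore not enough for sign-off, a conclusion that is firm even though 1.5 µg/mL may well prove adequate. Run the same three batches with and without IP6, at both 1.5 µg/mL and a clearly higher melittin concentration, for example 6 µg/mL, which will cost little of the stock. Adopt 1.5 µg/mL if omitting IP6 sharply reduces late DNA and the ratio agrees between doses. If strong IP6 dependence appears only at the higher dose, specify that dose and run fewer plates.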